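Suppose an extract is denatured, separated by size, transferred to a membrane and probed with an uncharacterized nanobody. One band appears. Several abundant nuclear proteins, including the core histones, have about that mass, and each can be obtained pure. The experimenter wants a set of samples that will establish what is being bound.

A band marks a position on a membrane, and every protein that migrated to that position is present there. Let A and B be natural partners whose positions overlap. With SDS removed, the site may hold A, B and some reassembled AB. Hence one clean band is compatible with three targets, and a nanobody that binds only H2A–H2B can produce one.

Now consider lanes containing A, B and A plus B. An A binder stains the first and third. A B binder stains the second and third. An AB binder stains only the third, while a binder of something else stains none. Without the mixed lane, the last two cases are indistinguishable.

It follows that all three lanes are needed for each candidate pair. Mix partners in equimolar amounts, match those amounts in the single lanes, and retain the blotting conditions that gave the band.

Reassembly is an inference with limited evidence behind it, so test partner dependence independently. Overlaying blotted A with soluble B should create signal where buffer does not, and ELISA should detect AB alone. Partners that migrate far apart violate the overlap premise and require overlay or native assays.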